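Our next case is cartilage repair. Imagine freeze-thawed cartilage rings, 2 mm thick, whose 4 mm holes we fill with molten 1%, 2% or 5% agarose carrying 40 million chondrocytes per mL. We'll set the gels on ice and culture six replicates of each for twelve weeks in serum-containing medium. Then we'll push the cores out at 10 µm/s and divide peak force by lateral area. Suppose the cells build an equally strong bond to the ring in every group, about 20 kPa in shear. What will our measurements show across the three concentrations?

We would expect the three groups to give about the same push-out strength. Each core has a lateral area of π × 4 × 2, or about 25 mm², so a 20 kPa bond should fail at roughly 0.5 N whatever the agarose concentration.

We might wonder whether the more concentrated gels swell against the ring, adding friction that we would mistake for bonding. For that to matter, the friction would have to reach several kilopascals. Agarose, however, is nearly uncharged, and once set it changes volume very little in culture medium. We also cast it in place, so it starts without the squeeze of an oversized plug. As a rough estimate, a 1% mismatch in a gel with a modulus of 100 kPa gives about 1 kPa of pressure on the wall. Only a fraction of that becomes friction on a wet surface, leaving a few tenths of a kilopascal, and less for softer gels. Proteoglycan made by the cells adds some swelling pressure, but it does so in all three groups, and the cores can expand through their open faces. Any remaining difference should be small beside the bond and the ordinary scatter among six replicates.

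The straightforward expectation therefore holds. We should measure peak forces near 0.5 N and strengths near 20 kPa at 1%, 2% and 5%. The stiffer cores may reach their peak after less plunger travel, but we should find no meaningful difference in strength.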